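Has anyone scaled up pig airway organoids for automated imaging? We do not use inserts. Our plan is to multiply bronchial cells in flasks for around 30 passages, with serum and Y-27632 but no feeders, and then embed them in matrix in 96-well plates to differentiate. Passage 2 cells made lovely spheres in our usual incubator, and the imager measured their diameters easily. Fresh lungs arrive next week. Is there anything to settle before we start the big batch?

Find an incubator with oxygen control for the flasks. After roughly 30 passages in room-air oxygen, these cells make organoids that almost always disintegrate, just as their monolayers fail on inserts. Proliferation and basal markers give no hint, and good passage 2 spheres do not predict it. Once the cells are embedded, neither low oxygen nor Y-27632 fixes the problem.

Put next week's isolate straight into 2% O₂ and 5% CO₂, balanced with nitrogen, at 37 °C with humidity. Expand on collagen I using 3:1 DMEM:F12, 10% serum, the usual cFAD supplements and 10 µM Y-27632, freezing backups as you go. When you embed for differentiation, move to ambient oxygen and leave the inhibitor in. That pairing tends to give the largest organoids.

The evidence is modest, so image a pilot plate per donor at your final passage for three weeks or longer, including wells without inhibitor. Score integrity as well as diameter, and stain for cilia and for mucins. Both may be reduced compared with your early spheres.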